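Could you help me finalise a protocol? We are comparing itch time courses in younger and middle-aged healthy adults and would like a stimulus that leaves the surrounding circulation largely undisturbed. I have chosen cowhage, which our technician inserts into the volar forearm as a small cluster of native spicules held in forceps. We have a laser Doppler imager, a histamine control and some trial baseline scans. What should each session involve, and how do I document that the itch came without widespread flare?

Your choice of cowhage suits this purpose. I would advise against it if you were injecting an extract, because that produces a large flare, probably by reaching mechano-insensitive C-fibres deeper in the skin. Your technician inserts native spicules, which largely miss those endings, so you can follow the standard procedure.

1. Mark separate volar forearm sites for cowhage, histamine and a control with heat-inactivated spicules. Keep the spicule number and insertion technique consistent between volunteers.
2. Let each person settle with the arm supported. Position the scanner 30 cm away, set a field of about 4.5 × 4.8 cm, and record a baseline image of each site.
3. Apply the stimulus and start the clock. Leave at least 10 minutes between applications, and ask the volunteer not to scratch.
4. Collect separate itch and pain ratings on 0–10 scales every 10 seconds for 6 minutes. Most of the sensation should have faded by then.
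5. Scan again at 1.5 and 3.5 minutes. For each image, calculate the vasodilated area as the number of pixels exceeding baseline noise multiplied by the area per pixel. Retain the larger of the two values.
6. Take about 1 cm² as your initial threshold for widespread flare. Local responses to spicules sit near this size and can run slightly over it, so check the threshold against the inactive-spicule and histamine sites before fixing it.
7. Review any cowhage trial with spreading vasodilation or a peak itch rating below 1, since individuals do not always follow the typical pattern.

Run a few pilot sessions to confirm that your batch produces itch and that your imager separates the controls. The expected areas rest on limited evidence from healthy adults, so check again if you later include other body sites or patients. Then compare your age groups as planned, reporting the areas alongside the ratings.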